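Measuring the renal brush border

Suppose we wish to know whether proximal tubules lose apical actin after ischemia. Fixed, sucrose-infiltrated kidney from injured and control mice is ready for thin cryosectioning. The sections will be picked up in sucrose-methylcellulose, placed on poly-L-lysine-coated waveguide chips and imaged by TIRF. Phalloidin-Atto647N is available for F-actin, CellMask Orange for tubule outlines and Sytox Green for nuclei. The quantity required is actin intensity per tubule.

The usual approach is to put all three stains on one section, but on a waveguide chip, phalloidin combined with CellMask leaves dense bright spots of actin label that phalloidin alone does not. The evanescent field reaches only about 150 nm and is strongest at the surface, so these deposits can inflate the measurement. Changing to Atto565 will not help, because both conjugates are affected. Separate the stains instead.

1. Collect adjacent sections on separate chips, and never let phalloidin and CellMask share liquid. This step matters most.
2. Wash three times for 10 minutes in PBS at 37 °C to remove sucrose-methylcellulose, which masks binding sites. If staining varies, adjust this wash first. Some preparations work with 20 minutes at 0 °C.
3. Stain one chip with phalloidin at about 1:100 and the other with CellMask at 1:2,000, each in PBS for 15 minutes at room temperature. Wash twice for 5 minutes.
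4. Stain both with Sytox Green at 1:500 for 10 minutes, wash twice again and mount.
5. CellMask also binds the chip itself. Before recording membranes, illuminate through the waveguide until the off-tissue background levels off. The remaining tissue signal is generally stable for over five minutes.
6. Confirm that bare waveguide beside the actin section is free of spots and that the signal follows the brush borders. Match tubules by their nuclei, then measure actin on the phalloidin chip.

Adjacent sections permit comparisons of tubule structure, but not fine colocalization. If both signals are essential in one section, report scattered dense spots as probable co-staining artifacts and exclude them.

The evidence for this effect is limited and qualitative, and its mechanism and size are unknown. To check it, image phalloidin alone and the combination under identical settings. Spots that persist without CellMask need another explanation.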